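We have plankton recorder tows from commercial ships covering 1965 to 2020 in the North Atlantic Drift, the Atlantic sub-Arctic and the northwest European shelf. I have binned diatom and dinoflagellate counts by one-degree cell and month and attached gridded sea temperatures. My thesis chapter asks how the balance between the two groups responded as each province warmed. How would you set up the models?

The natural first move is to adjust for latitude and month and read the remaining plankton trend as a response to warming. However, your samples may never have warmed. In your two oceanic provinces, expect flat or falling temperatures at tow locations despite regional warming of roughly 0.1–0.2°C per decade. Shelf tows are likelier to track their province. The evidence is narrow, and shifting routes are only a plausible cause, so test each province yourself.

Make two tables from your temperature product, one holding the towed cell-months, weighted as in your plankton model, and one holding all cell-months. Trim the province, and your claims, if much of it is icebound or remote from tows. Fit temperature = month effect + a × centered latitude + b × year + error to each, then compare b and its interval. Matching seasonal cycles are not enough.

Where b differs, refit the cell-month climatology and anomalies separately, graph tow longitude over time, and try only consistently towed cells. If the gap persists, describe plankton change at the sampled locations without crediting it to provincial warming.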